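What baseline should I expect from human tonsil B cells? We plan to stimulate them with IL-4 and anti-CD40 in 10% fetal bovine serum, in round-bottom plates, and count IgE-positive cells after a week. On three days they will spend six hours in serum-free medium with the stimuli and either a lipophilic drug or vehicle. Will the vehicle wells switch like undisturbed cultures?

Best answer: You are maintaining the obvious drivers while interrupting everything supplied alongside them. When a supporting ingredient runs short, one output can fail as others carry on. Ammonia-oxidising archaea given extra ammonium without extra pyruvate can stop multiplying yet keep making nitrite, probably because they have spent the pyruvate that protects them from peroxide.

Your stimuli correspond to the ammonium, and something in serum may correspond to the pyruvate. I would suspect a low IgE baseline, which you might put down to a poor donor.

In mouse B cells the ingredient is known. Serum glucocorticoids promote IgE switching, and two six-hour withdrawals lower it with little change in IgG1. That may not hold for human cells, so test it. Divide one donor's cells among continuous serum, bare pulses, and pulses with dexamethasone at doses around 100 ng/mL, matching washes and solvent. If the effect carries over, bare pulses should lower IgE and steroid should restore it. In that case, give drug and vehicle wells the dose that matches continuous serum.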